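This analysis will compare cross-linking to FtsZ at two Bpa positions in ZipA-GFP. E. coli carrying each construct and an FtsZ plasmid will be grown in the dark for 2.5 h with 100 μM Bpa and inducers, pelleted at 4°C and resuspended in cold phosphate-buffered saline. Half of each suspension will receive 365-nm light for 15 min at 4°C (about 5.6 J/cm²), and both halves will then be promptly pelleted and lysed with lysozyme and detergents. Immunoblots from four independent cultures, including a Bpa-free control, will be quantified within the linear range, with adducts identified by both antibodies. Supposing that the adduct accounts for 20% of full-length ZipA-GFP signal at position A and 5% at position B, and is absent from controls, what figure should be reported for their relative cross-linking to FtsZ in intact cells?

Position A will be reported as cross-linking to FtsZ four times as efficiently as position B (20% versus 5%), with the variation across the four cultures. Expressing each adduct as a fraction of full-length ZipA-GFP corrects for differences in expression, and the controls and both antibodies establish its identity.

Ultraviolet induction of SulA could disturb FtsZ rings only if the cells made new protein. Light at 365 nm damages DNA relatively weakly, and cells held for 15 minutes at 4°C in nutrient-free buffer, then promptly lysed, have no meaningful opportunity to mount an SOS response. The fourfold ratio therefore stands as the measure of relative cross-linking in intact cells.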